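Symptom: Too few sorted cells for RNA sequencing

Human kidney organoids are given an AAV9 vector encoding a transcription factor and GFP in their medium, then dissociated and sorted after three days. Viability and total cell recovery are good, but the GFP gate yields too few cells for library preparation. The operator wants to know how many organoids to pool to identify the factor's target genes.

**Likely cause:** The capsid is a poor match for the culture. AAV9 transduces very few cultured human renal epithelial cells, even without a tissue barrier, and AAV2 offers only a modest gain. AAV6 can label the bulk of a monolayer and give fluorescence nearly throughout an organoid. Pooling would just collect more of a rare, possibly unrepresentative population.

**Remedy:** Run an AAV6 reporter beside otherwise identical AAV2 and AAV9 reporters. Multiply the cell count of a sibling organoid by 100,000 vector genomes and divide by the titre per mL to obtain the millilitres to add. Treat whole organoids in suspension. Analyse live singlets 72 hours later, with a vector-free sample defining background.

**Verification:** Data on organoid coverage are scant, so do not budget on monolayer efficiencies. Examine the interior by confocal imaging, using LTL and PODXL to see whether proximal tubules and podocytes are represented. Retest with the transcription factor at the lowest effective dose that leaves viability and injury markers unaffected. Then divide the cells required by the positive cells recovered per organoid to size the pool.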